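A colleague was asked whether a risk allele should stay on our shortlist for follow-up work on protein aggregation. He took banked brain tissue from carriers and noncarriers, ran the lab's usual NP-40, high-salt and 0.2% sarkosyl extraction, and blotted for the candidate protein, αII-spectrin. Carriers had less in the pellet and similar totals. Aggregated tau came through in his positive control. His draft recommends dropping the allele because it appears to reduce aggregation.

Spectrin is part of the actin network beneath the cell membrane, and actin survives this extraction. Much of his signal may therefore be normally assembled spectrin. Carriers could have lost some of that abundant pool while gaining a small amount of aggregate, and the blot would look just as it does. The tau control establishes that aggregates were retained, but leaves open what came with them.

The decision should wait for a stringent preparation. He should pilot repeated Triton lysis, 1.6 M sucrose washes, 16 hours in 1 M NaCl with DNase, and two 0.5% sarkosyl washes. The essential test is that actin disappears from the pellet while aggregated tau stays detectable, although some tau will be lost. He can then blot totals and both pellets for every donor, and compare genotypes on the stringent fraction, scoring faint bands blind as positive or negative.

This reversal has little direct evidence behind it and may not apply to spectrin. For now, his draft should say that carriers may have less cytoskeleton-bound spectrin and that increased aggregation remains possible.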